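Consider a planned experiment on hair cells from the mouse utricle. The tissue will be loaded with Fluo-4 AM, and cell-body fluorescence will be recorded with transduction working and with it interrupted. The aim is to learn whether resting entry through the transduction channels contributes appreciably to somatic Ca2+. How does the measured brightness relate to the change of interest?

The dye arrives as an AM ester, so it can enter organelles as well as cytosol. In chick cochlear hair cells, breaking tip links before loading roughly halves bundle and lower-soma fluorescence, while the punctate upper soma apparently stays bright. Trapped dye is the probable explanation, but the observation itself is limited to example images and single-cell profiles.

Let U and L be the summed baseline signals of the upper and lower halves, and let u and l be their fractional drops. The whole soma starts at U + L and loses uU + lL, so its fractional drop is

w = (uU + lL)/(U + L).

If u is zero and the halves start equally bright, w is only half of l. A brighter top dilutes the response further. If u equals l, nothing is lost. This makes the lower half the sensible starting region, and u versus l the comparison to make.

1. Load with 10 µM dye for 15 minutes at room temperature, which may trap less than 37°C, and wash for at least 15 minutes. Look for diffuse lower-soma fluorescence.
2. Set the gain below somatic saturation, since clipped pixels can hide a drop.
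3. Plot bundle-to-base profiles in several cells per group. If puncta pass halfway, lower the box's top edge. That modification is untested, so verify that the box still responds.
4. Image the loaded cells before and after 100 µM tubocurarine, with a parallel sham. Loading first removes uptake differences from the comparison.
5. Calculate u, l and w, each as 1 − after/before, and compare them with the sham values.

Is measuring the lower half sure to work? No. The chick pattern may not carry over to mammalian or vestibular cells, superiority over the whole soma is unproven, and apical cytosol goes unmeasured.

So let your sham comparison choose. If neither half dims, check loading and transduction. If u and l match, use the whole soma. If l is larger, use the lower half.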